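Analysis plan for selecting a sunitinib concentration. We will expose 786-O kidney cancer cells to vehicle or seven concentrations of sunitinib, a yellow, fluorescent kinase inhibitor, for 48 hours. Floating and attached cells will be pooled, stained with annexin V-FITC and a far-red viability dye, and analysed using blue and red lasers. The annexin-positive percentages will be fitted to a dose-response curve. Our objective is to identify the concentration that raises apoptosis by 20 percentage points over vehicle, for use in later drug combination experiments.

The selected concentration depends above all on whether the FITC cutoff means the same thing at every dose. If treatment brightens annexin-negative cells, those passing a fixed vehicle cutoff will be scored as apoptotic, and we could select too low a dose. Laser choice alone gives no assurance. The UV-excited compound trans-Ned 19 adds green-channel signal in mouse CD4+ T cells without UV illumination, probably through its own fluorescence. We will therefore establish whether sunitinib has a comparable effect in our cells.

1. Before the main experiment, we will culture cells with vehicle or the highest sunitinib concentration for 48 hours. They will undergo the full harvest and staining procedure, including binding buffer and viability dye, with only annexin V-FITC omitted.

2. We will acquire both at the intended instrument settings and apply a FITC cutoff set on the vehicle tube. We will compare the positions of the distributions and the fractions above the cutoff.

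3. If these agree, one cutoff will serve all doses. If the treated cells are brighter or exceed it more often, we will adopt dose-specific cutoffs, which we hope will limit misclassification.

4. In that case, each culture at every concentration will be split into a fully stained tube and a tube without annexin V-FITC, with identical washes and waiting times. The cutoff will be the 99.9th percentile of the latter tube and will apply only to its stained partner.

5. Within each replicate, we will calculate excess apoptosis as the treated annexin-positive percentage minus the vehicle percentage, each scored with its assigned cutoff. An increase that remains with dose-specific cutoffs will be retained, even where background is present.

6. We will fit excess apoptosis against log concentration only after the gating has been settled. The concentration at which that curve reaches 20 percentage points will go forward to the combination experiments.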